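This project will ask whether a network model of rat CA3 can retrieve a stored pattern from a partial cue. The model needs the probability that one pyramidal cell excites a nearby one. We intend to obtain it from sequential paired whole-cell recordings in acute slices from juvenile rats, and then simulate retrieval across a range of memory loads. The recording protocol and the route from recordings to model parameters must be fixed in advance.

The pipette solution will contain neither Mg-ATP nor Na2-GTP, because this choice changes the model's key input severalfold. In rat CA3 slices, the standard recipe conceals most pyramidal-to-pyramidal connections, giving detection rates below 1% where nucleotide-free solution gives about 4%. A model built on the lower figure could fail at retrieval simply because we had deprived it of recurrent input.

We will test several hundred pairs at 33–35°C, adding no replacement ions and monitoring responses for the rundown that nucleotide-free solutions can cause. The detection rate, p, will be the number of connections divided by the number tested, with a confidence interval. Recordings made with standard solution will not be pooled into it.

For a local population of N cells, the model's mean number of recurrent inputs per cell will start at p × (N − 1). Since omitting the nucleotides appears to recover only some of the hidden connections, p is a lower bound. We will therefore simulate at p and above, and blame failed retrieval on sparse wiring only as a property of the particular values simulated.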